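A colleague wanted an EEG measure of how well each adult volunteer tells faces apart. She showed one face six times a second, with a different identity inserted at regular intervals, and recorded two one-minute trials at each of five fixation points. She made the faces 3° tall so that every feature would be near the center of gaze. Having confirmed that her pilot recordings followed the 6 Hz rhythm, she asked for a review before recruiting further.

Enlarge the faces before recording anyone else. At 3° the identity response weakens sharply, possibly because fine detail is hard to extract in a glance. With two minutes per condition, expect only about one adult in seven to be significant at all five positions. Fixation differences do not evidently disappear, and central fixation offers no protection. Her 6 Hz check confirms only visual synchronization, which survives even with tiny faces.

I recommend this revised procedure.

1. Make faces at least 6.7° tall, about where individual detection plateaus.
2. Estimate the share significant throughout conservatively as p^k, for detection rate p and k conditions. Enlargement raises p from roughly 0.6 to 0.85, lifting the five-position estimate from under a tenth to nearly half.
3. Test each eye, just below the nasion, the nose and the mouth. If time allows only one position, use just below the nasion at 6.7°, accepting roughly 15% misses.
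4. Choose harmonics of the identity-change frequency from the group spectrum, excluding multiples of 6 Hz. For each person and condition, sum spectral segments centered on them and pool occipitotemporal electrodes.
5. Calculate z = (target amplitude − noise mean)/noise SD from about 20 neighboring bins, omitting the adjacent and two most extreme bins. Require z > 1.64.
6. Set aside any size at which most people fail somewhere, which will probably include her pilot. Otherwise, flag a preferred position when its baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations.

She should retest apparent weak discriminators at other positions and confirm preferences in repeat recordings, because noise near threshold can produce mixed significance. The cost of small faces is well supported in young adults. The advantage of fixating below the nasion is tentative, and her repeat recordings will let her check it.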